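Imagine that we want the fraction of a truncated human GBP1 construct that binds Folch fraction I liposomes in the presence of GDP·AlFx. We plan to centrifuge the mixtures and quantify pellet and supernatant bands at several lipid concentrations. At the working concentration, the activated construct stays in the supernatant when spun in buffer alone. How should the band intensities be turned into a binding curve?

Begin with the routes by which protein can reach the bottom of the tube. Let the total consist of soluble protein U, membrane-bound protein B and free sedimenting polymer F. If the spin brings down the liposomes, the supernatant signal is S = U and the pellet signal is P = B + F. The gel therefore gives

P / (P + S) = (B + F) / (U + B + F).

This equals the bound fraction only when F is negligible. That condition fails for full-length farnesylated GBP1 with GDP·AlFx, which coats brain polar lipid but largely forms free, pelleting polymers beside Folch liposomes. Findings on that preference vary among labs, so anyone seeking those coats should check their own lipids by electron microscopy.

Our construct, however, remains in the supernatant when activated alone. We can set F to zero, leaving

fraction bound = P / (P + S).

Ordinary co-sedimentation thus measures the binding we asked about, and the procedure follows from the terms of the equation.

1. Hold the protein at its working concentration and vary only the lipid, including zero lipid as the first point.
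2. Activate in magnesium-containing buffer with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, allowing 10–15 minutes at room temperature.
3. Ultracentrifuge to collect the liposomes, so that B ends up in the pellet.
4. Remove each supernatant promptly and resuspend the pellet to the same volume, so that P and S share a scale.
5. Load equal volumes and measure the bands within the linear range of the stain.
6. Calculate f = P / (P + S). Correct for carryover using the zero-lipid value f0, with (f − f0) / (1 − f0).

Keep the Folch liposomes, plot the corrected fraction against lipid concentration, and read the result as the binding curve.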